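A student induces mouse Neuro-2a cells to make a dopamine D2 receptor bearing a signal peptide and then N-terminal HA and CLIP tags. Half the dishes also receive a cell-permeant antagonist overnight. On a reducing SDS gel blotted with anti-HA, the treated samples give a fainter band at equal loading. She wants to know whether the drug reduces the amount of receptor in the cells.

Question 1. Does the fainter band establish that receptor was lost?

No. On such constructs, anti-HA may detect the minor, immature form and miss the major, N-glycosylated one, despite denaturation. A drug that helped the receptor mature could then weaken the band without lowering the total.

Question 2. How should she measure the total?

She should blot with an anti-SNAP antiserum that cross-reacts with CLIP, including parental cells, uninduced cells and cells exposed to about 6 µM tunicamycin for the entire induction. Among the bands absent from parental cells, the mature one is the slower band that gives way to a faster one with tunicamycin. After removing background, she compares (mature + immature) / loading signal between treatments. The ratio mature / (mature + immature) separately shows whether processing changed.

Question 3. Could her original antibody still be adequate?

Yes. The warning rests on thin, qualitative evidence, and direct masking by glycans is unproven. She can find out by probing identical lysates with both antibodies, accepting anti-HA only if it reproduces the anti-SNAP/CLIP pattern.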